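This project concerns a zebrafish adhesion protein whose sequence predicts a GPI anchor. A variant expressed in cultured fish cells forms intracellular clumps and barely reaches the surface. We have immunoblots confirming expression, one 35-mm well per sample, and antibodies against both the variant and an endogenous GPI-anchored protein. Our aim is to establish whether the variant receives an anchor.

The usual test partitions native lysate in Triton X-114, but aggregated protein can remain aqueous and appear unanchored, probably because its lipid is buried. Denaturing just the detergent phase afterwards would miss that material. We will therefore denature before the first separation, then use that separation to remove the denaturant.

1. We will prepare lysis buffer (2% Triton X-114) and wash buffer (0.1%) in PBS, pH 7.4. Every separation will take 10 minutes at 37°C, followed by 10 minutes at 21,000 × g without cooling.
2. Each well will be lysed in 400 µL lysis buffer on ice for 30 minutes and cleared at 16,000 × g for 2 minutes at 4°C. A portion will be saved for native separation.
3. Per reaction, 120 µL lysate will stand with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature.
4. We will add 150 µL lysis buffer and 1,000 µL wash buffer, separate, and remove the aqueous phase thoroughly. This is essential because the roughly 0.5 M guanidine present can prevent cleavage by phosphatidylinositol-specific phospholipase C (PIPLC).
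5. The approximately 50 µL detergent phase will receive 550 µL wash buffer and be chilled until clear, leaving about 0.04 M guanidine.
6. Paired reactions will be incubated with or without 8 U PIPLC for 2.5 hours at room temperature, then separated.
7. Each phase will receive 30 µg BSA before methanol/chloroform precipitation, boiling in SDS sample buffer, and blotting in equal proportions.

Enzyme-dependent loss from detergent will indicate anchoring, supported by slightly slower migration. Aqueous gain may be small because delipidated protein binds PVDF poorly. Comparing native and denatured samples will assess masking. If the endogenous control fails to shift, we will add a wash and check the enzyme. The conditions rest on limited prion protein work, so our conclusion will be qualitative.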